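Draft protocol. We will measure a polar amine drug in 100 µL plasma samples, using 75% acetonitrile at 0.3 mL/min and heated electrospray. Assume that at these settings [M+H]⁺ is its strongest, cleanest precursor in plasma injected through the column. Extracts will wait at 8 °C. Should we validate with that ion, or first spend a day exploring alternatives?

Comments. Detection can generate forms that the sample never held, and so distort the count. PCR, for instance, can make a spliced-size product from unspliced plant template, probably because of hairpins. In unheated electrospray, high gas and liquid flows can divert nearly all of an amine's signal into its acetonitrile adduct.

Switching precursors pays only when that diversion leaves the usual ion inferior. With your heated probe, it is already the best in the real matrix at the working flow, so take the first option.

1. Keep [M+H]⁺ and the stated settings.
2. Select quantifying and confirming fragments.
3. Calibrate in plasma and validate as usual.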